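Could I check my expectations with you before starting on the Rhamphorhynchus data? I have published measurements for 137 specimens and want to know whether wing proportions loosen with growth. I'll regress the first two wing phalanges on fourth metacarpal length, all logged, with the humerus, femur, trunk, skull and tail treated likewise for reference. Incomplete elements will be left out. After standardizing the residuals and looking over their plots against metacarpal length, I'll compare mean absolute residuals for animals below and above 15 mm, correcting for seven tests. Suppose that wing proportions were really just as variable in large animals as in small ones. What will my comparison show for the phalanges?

Let's start with what separates our two groups besides age. We take logs so that a 5% departure counts equally at every size, but measurement error needn't scale that way. Half a millimetre is a larger share of a small bone. The long phalanges hardly suffer, but our predictor is the short metacarpal, and its error enters every residual. Standardizing divides both groups by essentially the same number, so this won't cancel.

Let's put rough figures on it. With a slope near one, an error of 0.3 mm contributes about 2.7% scatter at 11 mm and 1.4% at 22 mm. If real proportions vary by 6%, adding variances gives 6.6% and 6.2%. Even a 0.5 mm error gives only about 7.5% and 6.4%. With perhaps 40 and 80 usable specimens and correction for seven tests, we need a ratio near 1.5 for significance. That would take errors approaching a millimetre, or much tighter biological proportions. Crushed joints could do that occasionally, but probably not as a rule.

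We might also worry about a couple of odd specimens. One residual of three standard deviations among 40 raises that group's mean from about 0.80 to 0.86. A pair could tip a borderline result, but any large enough to create a clear difference would stand out on our plots.

So we should expect similar mean absolute standardized residuals, around 0.8, and no significant difference for either phalanx. Any systematic lean should be slight and towards more scatter below 15 mm, so measurement error won't manufacture loosening with growth, although it could hide a weak real trend. If the small animals do look noisier across all seven elements, we should suspect the shared metacarpal measurement and refit against a longer bone.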